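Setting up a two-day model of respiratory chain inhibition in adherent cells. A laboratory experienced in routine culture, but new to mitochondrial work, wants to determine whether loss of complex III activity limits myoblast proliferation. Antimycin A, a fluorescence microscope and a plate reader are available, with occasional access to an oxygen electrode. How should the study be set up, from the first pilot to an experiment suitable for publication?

I would titrate antimycin A to the lowest dose that blocks respiration, count cells over 48 hours, and then show that bypassing complex III restores growth.

Choose the medium first, because it can decide the result. Without complex III, cells need pyruvate to regenerate NAD+ and uridine to bypass blocked pyrimidine synthesis. Use high-glucose, pyruvate-free DMEM with 10% dialysed serum, after checking that untreated cells grow well in it.

- For the pilot, seed about 2,000 cells/cm² if using C2C12, so controls stay below 70% confluence and do not differentiate. The next day, add 1 nM to 1 µM antimycin in threefold steps, with solvent matched at 0.1% or less. Count Hoechst-stained nuclei at 0, 24 and 48 hours, using propidium iodide to score death.
- Book the electrode to test two or three doses after 1 and 48 hours. Measure promptly in the treatment medium, allowing a few million cells per run. Extra antimycin plus rotenone should barely lower oxygen consumption at a fully effective dose. Between runs, wash the chamber thoroughly with ethanol, since both drugs stick.
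- For the main experiment, compare vehicle and antimycin with no supplement, 1 mM pyruvate, 50 µg/mL uridine, or both. Add a one-hour EdU pulse to confirm reduced S-phase entry, and refresh medium daily to limit acidification.
- For publication, repeat with myxothiazol, which blocks a different site and generates less superoxide. The strongest specificity control is rescue by alternative oxidase expression, while UQCRFS1 knockdown offers independent genetic support. Confirm the key result in primary myoblasts.
- Antimycin is a fermentation mixture, and at tens of micromolar, arrest of H9c2 myoblasts can depend on the lot even when oxidative stress looks similar. This may not apply to lower doses or other lines, so check your key result with about three lots from at least two suppliers, side by side in one serum batch. Verify that each blocks respiration, and report them separately.

Run at least three independent experiments and analyse doublings per day, treating each experiment as one replicate. Avoid MTT, resazurin and ATP assays, because the drug changes their signal per cell.

If growth slows across lots at the doses that inhibit respiration, with little death, and rescue works, you have a convincing case. Effects seen only well above those doses suggest off-target toxicity.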